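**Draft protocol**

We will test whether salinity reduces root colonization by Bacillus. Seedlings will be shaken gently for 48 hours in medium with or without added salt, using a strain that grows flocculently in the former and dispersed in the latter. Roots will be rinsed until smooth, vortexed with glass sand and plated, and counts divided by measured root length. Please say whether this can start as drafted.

**Comments**

Salt may stunt the roots, but expressing counts per millimetre already allows for their length.

My concern is that the treatment changes the physical form of what you must carry through a cleaning step. When one condition makes material easier to lose, a handling loss looks like a treatment effect. Crab hormone stores illustrate this: they become fragile around the molt, and pieces missed in dissection can be mistaken for hormone released.

Your salt-grown biofilm may be the fragile specimen. Floc-forming Bacillus can coat roots thickly and shed most of that coat when rinsed. Whether salt-induced flocs do so needs checking, but you could report inhibition where colonization is unchanged or greater.

Rinse-resistant counts alone can underrate such growth, and rinsing until smooth would aggravate the problem. Please amend as follows.

1. Colonize two sets of at least six seedlings per condition, plus spares.
2. Give all roots two slow dips, leaving attached clumps alone.
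3. Photograph the spares in their wells and after dipping.
4. Plate the first set, confirming microscopically that clumps have dispersed.
5. Move each remaining test seedling beside a sterile one in fresh matching medium. Shake at about 90 rpm for 48 hours, then dip and plate the new root.
6. If salt-grown roots shed heavily but spread bacteria well, do not claim inhibition from their direct counts.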